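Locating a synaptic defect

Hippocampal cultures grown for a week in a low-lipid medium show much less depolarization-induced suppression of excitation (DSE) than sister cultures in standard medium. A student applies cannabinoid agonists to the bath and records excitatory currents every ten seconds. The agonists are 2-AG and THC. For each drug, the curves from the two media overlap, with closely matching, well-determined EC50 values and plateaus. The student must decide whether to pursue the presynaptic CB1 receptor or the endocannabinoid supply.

The usual reading is that normal agonist curves clear the receptor. This can fail when the only probe is a high-efficacy agonist such as WIN55,212-2, which probably needs so few receptors that it conceals impairment. Here, however, the probes were the endogenous messenger and a partial agonist, both of which expose lost CB1 function. The usual reading therefore stands, and the student should pursue endocannabinoid supply. Laboratories report mixed results on how these agonists differ, so check the conclusion as that work proceeds by measuring stimulated 2-AG production.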